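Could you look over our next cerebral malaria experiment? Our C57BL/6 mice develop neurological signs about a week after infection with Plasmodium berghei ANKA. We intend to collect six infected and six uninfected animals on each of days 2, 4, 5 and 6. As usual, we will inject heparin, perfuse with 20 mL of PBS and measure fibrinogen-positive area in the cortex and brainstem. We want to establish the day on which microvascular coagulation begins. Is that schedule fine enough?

The way you collect the brains matters more than the schedule. Early coagula in this model move, stick briefly and dissolve. Heparin suppresses clotting, and your flush will leave only what is firmly lodged, so you could place onset several days late. Controls treated identically cannot show what went down the drain. I would base the date on living animals instead.

1. Drop the heparin. Assign infected and uninfected mice to two-photon imaging, giving priority to days 2 and 4.
2. Give 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 hours and again 24 hours before imaging. Mark the plasma with 2% Evans blue at 4 mL/kg intraperitoneally.
3. Thin the skull under anaesthesia, with pauses and irrigation so that heat does not injure the vessels.
4. Take stacks at four to six sites per mouse, and record for 15–45 minutes to catch short-lived events.
5. Look for bright aggregates against the dim flowing fibrinogen. Tally moving coagula and fixed occlusions separately, and note dark segments without flow, which may hold unlabelled clot.
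6. Then perfuse and stain the same brains. If coagula were visible in life but are missing from sections, your histology is missing that stage.
7. Compare each readout with its own controls, counting each mouse once. Give one date for the first coagula and another for the first deposits that withstand perfusion. If day 2 is positive, go earlier.

The brainstem is beyond the microscope's reach. For that region, add unperfused brains, promptly halved and immersed in cold 4% paraformaldehyde for about 24 hours before cryoprotection. Count aggregates confirmed by fibrin-specific or platelet staining against unperfused, uninfected brains fixed after the same delay. Pilot this first.

The evidence for washout is limited and indirect, and clot turnover or small groups could also leave early sections looking negative. Your paired observations will help you judge it.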